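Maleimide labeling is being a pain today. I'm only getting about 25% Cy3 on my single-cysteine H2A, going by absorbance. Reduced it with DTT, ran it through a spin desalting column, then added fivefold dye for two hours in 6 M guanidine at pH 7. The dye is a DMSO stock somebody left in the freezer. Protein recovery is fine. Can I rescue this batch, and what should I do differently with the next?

Yes, you can probably rescue it, since the unlabeled cysteines should be either free or in reducible disulfides. Reduce with 10 mM DTT for an hour, then desalt twice into degassed 6 M guanidine, 20 mM HEPES pH 7.0 and 1 mM EDTA. With protein at 50 to 100 µM, immediately add five- to tenfold fresh dye. Leave it for two hours at room temperature, then overnight at 4 °C in the dark, before quenching with DTT and removing free dye.

For the next batch, these are the suspects, likeliest first:

- The old maleimide has hydrolyzed, because DMSO picks up water. Dissolve new dye in anhydrous DMSO and freeze single-use aliquots.
- DTT came through the spin column and consumed the dye. Desalt twice, staying within the recommended load volume.
- The cysteine was incompletely reduced or reoxidized. Use fresh DTT and label straight after desalting. A dimer band on a nonreducing gel points to this.

To separate the first two, try old and new dye on small, twice-desalted aliquots and compare their fluorescence on a gel. If both work, it was probably DTT.

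Check the calculation first, though. H2A absorbs so weakly at 280 nm that Cy3's contribution, about 8% of its peak absorbance, matters enormously. Without that correction, fully labeled H2A would read as roughly 25 to 30%.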